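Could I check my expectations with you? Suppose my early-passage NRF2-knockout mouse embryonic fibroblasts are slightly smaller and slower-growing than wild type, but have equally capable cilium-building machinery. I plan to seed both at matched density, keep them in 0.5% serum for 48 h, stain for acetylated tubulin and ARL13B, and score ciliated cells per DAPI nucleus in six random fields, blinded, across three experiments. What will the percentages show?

I start with what determines the percentage: whether a cell can build a cilium, and whether it has been out of cycle long enough to do so. The first is equal by assumption, so I wonder whether the slower-growing knockouts could score higher simply because more of them are resting.

That could matter in full serum, but these are early-passage fibroblasts spending 48 hours in 0.5% serum. Most should finish their current cycle and arrest within roughly a day, leaving another day to ciliate. If about 80% of resting cells carry a cilium and few cycling cells do, a ten-point gap would require the resting fractions to differ by roughly twelve points or more. With both cultures largely arrested, a slight difference in their original growth rates is unlikely to leave that much. Ki-67 or EdU staining on a spare coverslip could confirm it.

I also consider whether smaller, slower cells would end up less confluent, since contact encourages ciliation. However, matched seeding and serum withdrawal limit that divergence, and starvation supplies a strong arrest signal regardless of contact. Scoring per nucleus accounts for different cell numbers per field, and slightly smaller cells should not hide cilia marked by both antibodies.

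I therefore expect similar percentages in the two genotypes, with most cells ciliated, as a rough estimate 60–80% in each. Any gap should be a few points, comparable to the variation between your experiments.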